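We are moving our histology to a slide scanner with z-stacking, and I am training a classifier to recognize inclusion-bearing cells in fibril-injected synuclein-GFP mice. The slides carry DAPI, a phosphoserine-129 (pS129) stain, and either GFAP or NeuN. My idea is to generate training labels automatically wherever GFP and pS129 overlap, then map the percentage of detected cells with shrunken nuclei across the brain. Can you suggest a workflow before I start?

Build the training labels from GFP alone, marking bright, compact or flame-shaped bodies and using unseeded transgenic sections as negative examples. Overlap labels would teach the classifier to skip the occasional pS129-negative inclusion, which often belongs to a pyknotic cell, so your map would understate death. Attach pS129 status and nuclear condition after detection, and inspect the negatives manually, since the size of this effect is poorly established. Map astrocytes, neurons and unlabeled cells separately. Astrocytes tolerate inclusions far longer and can make a region look healthy after its affected neurons have disappeared.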